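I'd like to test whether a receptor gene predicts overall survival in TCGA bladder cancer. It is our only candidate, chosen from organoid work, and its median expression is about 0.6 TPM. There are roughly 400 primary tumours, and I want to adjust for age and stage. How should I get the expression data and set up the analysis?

Multiple testing is the usual objection, but you have one candidate, chosen beforehand.

My concern is that a faint signal can be measured in several reasonable ways. Pick one, and whatever that choice contributes stays out of your error bars. In membrane fusion assays, replicates can agree nicely, yet swapping which vesicles carry which fluorescent probes turns a strong signal weak.

Your equivalent of probe placement is the quantification pipeline. At this abundance, standard versions of the same TCGA patients can correlate at only about 0.4, possibly because read assignment rivals biological variation. One download could lead you to announce or dismiss an association that another would treat differently.

From UCSC Xena, take both GDC STAR and legacy RSEM values, which are already logged. Name one as primary before looking at outcomes, and keep only patients present in both. Calculate Spearman and Pearson correlations and the fraction on the same side of the median. Then standardise each source and fit identical Cox models with age and stage. Report the agreement and both hazard ratios per standard deviation, with intervals. If the conclusions differ, retain your primary estimate and call it processing-sensitive.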